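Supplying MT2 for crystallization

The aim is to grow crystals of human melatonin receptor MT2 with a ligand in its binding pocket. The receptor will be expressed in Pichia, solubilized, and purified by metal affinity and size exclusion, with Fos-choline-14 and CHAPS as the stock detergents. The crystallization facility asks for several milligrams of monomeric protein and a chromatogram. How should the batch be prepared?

A size-exclusion trace arises as particles separate by size, so inactive receptor can give an excellent peak. The related receptor MT1, made in Pichia, is monomeric but unable to bind in Fos-choline-14 alone. Including 0.1% CHAPS gives binding monomers, while much more gives oligomers or aggregates. MT2 might share this behavior, which makes low CHAPS the first candidate.

1. Take three small aliquots of one membrane batch at 2 mg/mL protein, so that expression differences cannot confuse the comparison.
2. Solubilize in 0.25% Fos-choline-14 containing 0.1%, zero or 1% CHAPS, to bracket the candidate.
3. Purify in 0.1% Fos-choline-14 containing 0.1%, zero or 0.5% CHAPS, respectively. Keep the stabilizer cholesteryl hemisuccinate at one tenth of the detergent weight at both stages.
4. Check particle size, because oligomeric material can look uniform in electron micrographs.
5. Measure binding in each monomer pool, because crystals of the complex require receptor that accepts ligand.
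6. Widen the detergent screen if no pool binds. Otherwise, produce the crystallization batch under the condition yielding the most active monomer.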